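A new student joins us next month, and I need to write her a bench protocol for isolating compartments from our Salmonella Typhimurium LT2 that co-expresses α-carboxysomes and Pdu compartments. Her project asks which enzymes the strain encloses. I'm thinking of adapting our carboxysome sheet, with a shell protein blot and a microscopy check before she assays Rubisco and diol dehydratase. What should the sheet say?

The activity she finds in particles from this strain depends on how she isolates them. A carboxysome isolation shows Rubisco activity and a Pdu isolation shows diol dehydratase activity, with the other undetectable each time. Your quality checks would pass either sample, since both contain carboxysome shell proteins and whole polyhedra averaging some 120–130 nm. I would give her the following sheet.

1. Harvest one culture into two tubes, marked C and P, before adding lysis reagents. Do not merge steps to save time, because we can't assume that a shared lysate or combined method would recover both kinds of particle.

2. Suspend C in Tris, EDTA, magnesium and bicarbonate buffer with 10% CelLytic B, and sonicate.

3. Spin C at 12,000 × g and keep the supernatant. Spin that at 47,000 × g and keep the pellet.

4. Resuspend this pellet and layer it over 10–50% sucrose. After 30 minutes at 105,000 × g, save the 40% fraction.

5. Suspend P in two parts Tris, KCl, magnesium and propanediol buffer to three parts B-PER II, with lysozyme and DNase I. Leave it at room temperature for 50 minutes.

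6. Spin P at 12,000 × g, then spin its supernatant at 20,000 × g for 20 minutes. Wash the pellet, resuspend it and clarify it a second time.

7. Using equal protein throughout, assay Rubisco in C and P, and diol dehydratase in C and P. Enter the results in one table.

Tell her that the samples won't be perfectly separated. Some Pdu protein comes through the carboxysome steps even when cells have no carboxysomes, so a stray band in C does not demonstrate mixed particles. Finish the sheet with this instruction: "Never score an enzyme as unenclosed because it is missing from the other compartment's tube. Complete the table before drawing conclusions."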